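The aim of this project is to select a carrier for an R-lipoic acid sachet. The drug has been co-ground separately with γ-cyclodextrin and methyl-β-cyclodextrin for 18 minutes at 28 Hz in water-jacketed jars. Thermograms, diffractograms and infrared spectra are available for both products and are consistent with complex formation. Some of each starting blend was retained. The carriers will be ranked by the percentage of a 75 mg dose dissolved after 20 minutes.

Intact drug will be quantified before any ranking. Even short, cooled grinding can degrade lipoic acid while solid-state results look favorable, so recipe-based doses could confuse survival with dissolution. Triplicate portions of each product and starting blend will be sonicated in 1:1 methanol and water, filtered, and analyzed by HPLC at 215 nm. Each test portion will weigh 75 mg divided by that product's measured drug fraction. Because losses are poorly documented across formulations, no standard correction will be applied. A substantial confirmed shortfall will prompt preparation by freeze-drying or spray-drying.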